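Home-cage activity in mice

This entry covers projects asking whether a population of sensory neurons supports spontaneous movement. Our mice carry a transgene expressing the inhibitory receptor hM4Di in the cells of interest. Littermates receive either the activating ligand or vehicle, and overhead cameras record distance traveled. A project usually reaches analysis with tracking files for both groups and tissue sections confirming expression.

1. Give ligand and vehicle to noncarrier littermates too. If expression alone impairs movement, treated and untreated carriers may match because both are affected.

2. Record undisturbed animals during their active phase, including a known hypoactive control. Unsuitable conditions can conceal slowing.

3. First calculate vehicle-treated carriers minus vehicle-treated noncarriers, because uninduced tools are not always inert. In worms, touch-neuron miniSOG can impair crawling in darkness, which is checked against transgene-free animals using undisturbed hermaphrodites on food. That finding varies among labs and may not apply to mice, so test each line.

4. Subtract the ligand-minus-vehicle difference in noncarriers from that in carriers. This removes the ligand's own effect. Report confidence intervals accounting for litter, cage and day.

5. If vehicle-treated carriers move less, withhold any claim that the neurons are dispensable. Try an independent or lower-expression line, since insertion or background could be responsible, and confirm with a different silencing tool.

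6. Accept the carrier-only comparison once baselines match and ligand alone has no effect, because the control then represents normal movement.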